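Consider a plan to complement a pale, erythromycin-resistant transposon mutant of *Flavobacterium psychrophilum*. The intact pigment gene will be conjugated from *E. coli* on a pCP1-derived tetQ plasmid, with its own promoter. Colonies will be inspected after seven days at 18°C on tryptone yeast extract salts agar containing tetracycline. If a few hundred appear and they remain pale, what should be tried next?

This experiment draws a negative conclusion from cells whose treatment is inferred solely from their having grown. An imperfect selection admits untreated cells, and these naturally behave as they did before. The treatment then appears ineffective when it may never have been applied.

The untreated cells in this case are mutants that received no plasmid. They would be pale whatever the cloned gene can do. The investigator might reject the correct gene, or begin a needless search for effects on its neighbours.

That risk is real under these conditions. *F. psychrophilum* can produce hundreds of false-positive colonies on tetracycline by days 6–7, even if the donor has no plasmid. The reason is not known. A well-populated plate therefore gives no assurance that complementation has been tested.

The next step is to change the marker while leaving the insert alone. Replace the tetQ coding sequence with aac(6′)-aph(2″), retaining its expression signals, and select on 10 µg/mL gentamicin. This works in erythromycin-resistant mutants, and transconjugants typically appear in 3–4 days without background. Mate the mutant with the plasmid-free donor in parallel, using the same cell numbers and plate batch. Inspect daily and pick while that control is empty. Restreak candidates beside the mutant, confirm the plasmid by extraction, and judge pigment only in the confirmed clones.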